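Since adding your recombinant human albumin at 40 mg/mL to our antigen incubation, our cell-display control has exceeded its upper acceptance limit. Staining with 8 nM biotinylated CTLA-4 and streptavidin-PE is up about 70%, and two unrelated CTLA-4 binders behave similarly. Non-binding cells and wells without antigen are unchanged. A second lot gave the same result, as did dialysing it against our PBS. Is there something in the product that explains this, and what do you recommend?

This is most likely a general assay effect of concentrated albumin. At 40 mg/mL, about 600 µM, it can raise the streptavidin-PE signal of target binders while negatives stay flat, so background subtraction won't remove it. The cause is uncertain, but reduced loss of CTLA-4 to plastic and crowding are both possible. Your results argue against nonspecific staining, a faulty lot or small stabilisers, although any polysorbate in the formulation could survive dialysis and would also reduce adsorption.

I recommend three comparisons using your control:

- Stain with 0, 1, 10, 20 and 40 mg/mL albumin in both ordinary and low-binding plastic, including the antigen dilution steps. An early plateau, or a smaller gap in low-binding plastic, indicates adsorption. A steady rise in both suggests crowding.
- Titrate CTLA-4 to saturation with and without albumin. A leftward shift with the same maximum fits either explanation. A higher maximum suggests antigen aggregation or altered detection, so spin the antigen and wash before adding streptavidin-PE.
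- Try another albumin at 40 mg/mL and matched pH. A similar rise indicates a general albumin effect. Otherwise, send us the data and both lot numbers.

If you need physiological albumin, keep it and establish new acceptance limits over several independent runs, since the old limits apply to the old buffer. Run one of your unrelated CTLA-4 binders at every albumin concentration, provided it doesn't bind albumin. Judge samples against its rise, which could otherwise pass for improved affinity or hide partial competition. If you only need a blocker, 1 mg/mL is usually enough, though the limits will still need checking.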